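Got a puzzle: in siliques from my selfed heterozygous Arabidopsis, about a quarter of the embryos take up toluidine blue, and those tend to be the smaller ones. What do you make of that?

A quarter suggests that the stained embryos are the homozygotes for a recessive mutation, acting in the embryo or endosperm rather than the mother. It doesn't yet show a cuticle defect, though. Since they're smaller, my first bet is that they're delayed or arrested. Even wild-type embryos only begin excluding dye around mid torpedo and keep tightening afterwards, so a lagging embryo can stain while its siblings stay clean.

The quickest test is to compare them with wild-type embryos of the same stage, taken from younger siliques. Tag flowers and sample every day or two from heart stage to mature green, staining everything identically, for example with 0.05% toluidine blue and 0.4% Tween 20 for one minute. Record stage and length along with staining. If equally young wild types stain just as much, delay is enough to explain it. Early staining can also hide a defect, so give most weight to fully expanded, still green embryos, if the small ones get that far. If they stain when their stage-matched controls don't, a real barrier defect is likely. That can accompany small size, as in mutants with faulty signalling between embryo and endosperm, so look for misshapen cotyledons or embryos sticking to the surrounding tissue.

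The other possibility is damage, because small or sticky embryos are harder to extract. Dissect under buffer, keep them wet, and distrust blue patches confined to tears or forceps marks. Dying embryos also stain, so check any arrested ones with fluorescein diacetate.

To confirm the genetics, score about 200 embryos across several plants, with wild-type sibling plants for background. Photograph and genotype a few dozen individually, both stained and unstained, rinsing well to remove maternal tissue. If embryo PCR is awkward, genotype the seedling progeny to see whether homozygotes survive. Roughly two heterozygotes per wild type with no homozygotes points to lethality, and older siliques should then contain aborted seeds.

If homozygotes are viable, stain their seedlings and examine stage-matched embryos by TEM or Auramine O. Treat both as supporting evidence, since seedling leaks can arise after germination and a leaky cuticle can look continuous. A second allele or complementation would tie the phenotype to your gene.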